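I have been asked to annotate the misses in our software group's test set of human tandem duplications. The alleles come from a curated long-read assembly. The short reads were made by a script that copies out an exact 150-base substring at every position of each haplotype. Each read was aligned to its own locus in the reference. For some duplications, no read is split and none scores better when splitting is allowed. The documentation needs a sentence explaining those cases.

A rushed note blaming reference-like junctions would be wrong for many duplications in real Illumina data, where distinctive junctions often receive hardly any correctly sequenced reads. Could that happen here? My reads are exact substrings taken at every position, so each junction is fully covered without errors, and each read was tested at the right locus. If none benefits from splitting, the ordinary explanation holds. I will write that these junctions are uninformative at 150 bases under our scoring scheme, and I can skip a separate audit of junction coverage.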